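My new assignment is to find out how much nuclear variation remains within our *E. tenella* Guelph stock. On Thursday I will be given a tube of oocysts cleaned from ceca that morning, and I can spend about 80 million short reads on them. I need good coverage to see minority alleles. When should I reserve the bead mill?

I should reserve it for five weeks from Thursday. If I extract once sporulation finishes, I could get lots of DNA but only a tenth or so of the later nuclear depth, and minority alleles would slip past. Waiting helps, though I cannot say whether that comes from stray DNA decaying or walls weakening. Extra cleanup and tougher lysis are unproven shortcuts. On Thursday the oocysts go onto a shaker at 21 °C in 2% w/v potassium dichromate, and around day 35 I will wash, mill and extract them.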